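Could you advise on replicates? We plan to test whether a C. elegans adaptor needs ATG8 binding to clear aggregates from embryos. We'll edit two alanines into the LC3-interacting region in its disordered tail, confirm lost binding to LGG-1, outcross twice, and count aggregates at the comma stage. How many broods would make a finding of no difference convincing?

Any answer assumes that your comparison group really lacks the activity. When something supposedly off is partly on, both groups enjoy its benefit and the gap between them shrinks. Plant cells carrying an inducible gene for making a growth hormone show this: leakage without inducer already promotes growth, so induction can look useless.

Your edited worms could be that uninduced culture. You will check LGG-1, but worms have a second ATG8, LGG-2. If it still binds and supports clearance, extra broods will only make you more confident that binding is dispensable when it isn't.

I can only suspect this in worms, since the evidence is from one mammalian protein. There, a double-alanine mutant can lose LC3B binding while retaining most of the six paralogs and nearly normal function. So also delete the core and its C-terminal flank, starting with −1 through +8, where the aromatic residue is 0. Test both mutants against LGG-1 and LGG-2, and check abundance and localization. Once one shows strongly reduced binding to every partner, pilot both and use the variation between broods to set your numbers.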